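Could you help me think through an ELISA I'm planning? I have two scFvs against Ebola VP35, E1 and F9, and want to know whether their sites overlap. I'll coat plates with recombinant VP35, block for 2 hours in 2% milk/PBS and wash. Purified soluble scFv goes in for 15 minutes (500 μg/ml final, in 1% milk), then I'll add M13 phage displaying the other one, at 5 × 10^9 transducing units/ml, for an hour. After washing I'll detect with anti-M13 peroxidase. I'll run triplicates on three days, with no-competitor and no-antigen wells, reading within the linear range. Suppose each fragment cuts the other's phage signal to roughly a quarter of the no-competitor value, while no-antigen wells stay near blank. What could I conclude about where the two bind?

The competitor concentration stands out: 500 μg/ml is roughly 18 μM scFv, against roughly 8 pM phage by infectious titre. A large excess is what you want, because the soluble fragment has to keep its sites occupied throughout the hour with phage.

Could that much protein suppress binding regardless of its specificity? Your 1% milk already supplies roughly 3–4 mg/ml of protein, so the scFv adds only about 15% on a surface that has been blocked for two hours. That is far too little to remove three quarters of the signal through extra blocking or crowding. Both preparations would have to be unusually sticky towards VP35 or phage despite the milk, and nothing you describe suggests that. An irrelevant scFv at the same concentration would document the point, but I'd expect it to leave the signal close to the no-competitor value.

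The near-blank wells show that the signal depends on antigen, and reading in the linear range means the drop represents about 75% less bound phage. The remaining quarter is unsurprising, since monovalent fragments dissociate and let some phage in.

You could conclude that E1 and F9 compete reciprocally for VP35, most likely because their epitopes overlap or lie close enough for one bound fragment to obstruct the other. Put them in the same epitope bin. Whether they contact the same residues is a finer question for mutational or structural mapping.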